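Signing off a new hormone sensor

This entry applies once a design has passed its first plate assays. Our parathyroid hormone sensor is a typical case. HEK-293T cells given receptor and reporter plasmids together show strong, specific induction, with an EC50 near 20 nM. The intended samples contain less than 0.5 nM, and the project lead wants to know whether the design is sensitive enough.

1. Withhold judgment on that EC50. Transient expression can inflate it more than a hundredfold, probably through copy-number variation that DNA titration cannot remove.
2. Integrate at least the receptor by transposon and select for about ten days, because most of the gain can appear without cloning.
3. Supply the same reporter and compare full curves from the pool and transient cells. Evidence across receptors is limited, so no correction factor can replace this measurement.
4. Consider amplification only if stable cells cannot resolve the sample range, since integration alone may suffice.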